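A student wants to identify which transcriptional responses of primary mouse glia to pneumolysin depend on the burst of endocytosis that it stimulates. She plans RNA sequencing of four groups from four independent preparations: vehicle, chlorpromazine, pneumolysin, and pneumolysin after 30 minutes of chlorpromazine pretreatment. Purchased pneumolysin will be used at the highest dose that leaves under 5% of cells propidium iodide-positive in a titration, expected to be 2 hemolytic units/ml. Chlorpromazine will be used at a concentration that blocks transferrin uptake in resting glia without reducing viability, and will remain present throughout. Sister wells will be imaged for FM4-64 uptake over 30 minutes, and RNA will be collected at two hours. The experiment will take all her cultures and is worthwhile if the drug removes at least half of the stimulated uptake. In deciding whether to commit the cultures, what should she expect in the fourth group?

A dose of pneumolysin is sublytic partly because the cells defend themselves. The toxin binds membrane cholesterol and assembles into pores, calcium enters, and the cell removes the damage by shedding vesicles or taking membrane inward. Fewer than 5% of cells staining with propidium iodide therefore describes a balance between injury and repair, measured with repair intact.

Now consider what happens to those pores under chlorpromazine. If the drug prevents their internalization, they must be shed or remain at the surface, leaking ions. Shedding might compensate, but chlorpromazine also inserts into membranes, antagonizes calmodulin and impairs acid sphingomyelinase, all of which could disturb repair. Since the student has chosen the highest tolerated toxin dose, she has little margin for slower removal.

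Do her controls exclude this? The viability test makes killing by the drug alone unlikely, and the drug-only group captures its effects on resting transcription. Neither tests a cell that has pores to repair. Likewise, blocking transferrin shows that clathrin-dependent uptake is inhibited, whereas wounded membrane often enters by other routes. The drug could therefore worsen injury while leaving much of the burst intact.

The imaging could also mislead. FM4-64 reports endocytosis only while the plasma membrane keeps it out of the cytoplasm. In a leaky cell it can stain internal membranes directly, hiding real inhibition, while detachment of damaged cells could make uptake look lower. By two hours, the RNA could reflect greater calcium entry, potassium loss and selective survival. The statistical interaction between drug and toxin would then be easy to mistake for dependence on endocytosis.

She should expect the fourth group to be more permeabilized than the toxin-only group, possibly with substantial death, and cannot count on an interpretable halving of uptake. Extra injury seems more likely than not, although its size is uncertain. She should hold back the cultures and first test the exact combination in a few wells, following propidium iodide and cell loss for two hours and scoring FM4-64 only in intact cells. Sequencing is justified only if stimulated uptake halves without added damage.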